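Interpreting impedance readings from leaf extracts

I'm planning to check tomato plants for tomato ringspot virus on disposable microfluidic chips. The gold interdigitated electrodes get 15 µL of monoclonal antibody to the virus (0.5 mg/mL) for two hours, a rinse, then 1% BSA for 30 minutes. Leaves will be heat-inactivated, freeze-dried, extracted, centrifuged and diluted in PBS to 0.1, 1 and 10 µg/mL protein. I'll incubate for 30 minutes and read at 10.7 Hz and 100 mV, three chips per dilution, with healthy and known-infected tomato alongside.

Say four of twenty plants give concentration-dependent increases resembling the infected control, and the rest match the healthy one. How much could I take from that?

At 10.7 Hz your chips respond largely to the electrode interface, so anything that coats it can change the reading. A rise with concentration is not specific in itself, because fouling also increases with the amount of extract. What matters is whether the healthy comparison cancels that background. Here it should do so well, since you are comparing the same species, processed identically, at matched protein concentrations. Dilution to 10 µg/mL or less also means that PBS should dominate the conductivity.

What might not cancel is that a sick or stressed plant contains different phenolics and defence proteins. To fool you, those would have to bind a BSA-blocked surface strongly enough, at these low concentrations, to reproduce the infected curve across a hundredfold dilution range. A small offset is plausible, but a full imitation is much less so, especially when sixteen other plants match the healthy control. An unrelated virus is also unlikely to bind a monoclonal antibody appreciably. A close nepovirus relative is a more credible cross-reactant, but it would have to be both present and carrying the same epitope.

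Heating and freeze-drying could damage that epitope, but a clear response from your identically treated infected control shows that enough survives.

You could therefore reasonably conclude that those four plants very probably carry tomato ringspot virus, provided their separation from healthy tissue clearly exceeds the variation between chips. The other sixteen have no detectable virus in the sampled leaves, which leaves room for early, uneven or low-level infection. I would not convert signal size into viral load, since your dilutions are defined by total protein. If the result will support an official report or destruction of stock, confirm the four by RT-PCR on retained unheated tissue, which I would expect to agree.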